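Physiologists would expect any healthy rat mesenteric lymph vessel to slow its contractions when fluid is driven through it. At modest pressure gradients, short segments usually do, but long ones rarely do, probably because too little shear develops. Adding arginine, from which the vessel makes its relaxing signal, can uncover the response.

Cytometrists likewise trust an antibody that identifies the V variant of the receptor CD16A on donor cells. Engineered V cells can stain so faintly that they are misclassified, probably because they display less receptor. Each test mistakes a shortfall in signal for a missing property.

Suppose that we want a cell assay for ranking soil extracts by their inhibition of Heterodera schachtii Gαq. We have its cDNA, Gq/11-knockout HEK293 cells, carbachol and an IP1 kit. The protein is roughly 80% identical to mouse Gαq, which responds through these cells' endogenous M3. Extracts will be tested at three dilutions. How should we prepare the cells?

The only precedent comes from a target that responds easily, and conditions sufficient for it may leave another at baseline.

- Mouse Gαq matches the short segment and the donor cells.
- Nematode Gαq matches the long segment and the engineered cells.
- Flat IP1 matches unchanged contractions and faint staining.

Copying the mouse method could leave nothing to inhibit, and a usable target would be dropped.

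Unlike the vessel, this protein can require two supplements at once. RIC-8A and extra M3 can each fail separately and succeed together, perhaps by relieving poor folding and weak coupling. Begin with 3 µg Gαq, 2 µg RIC-8A, 0.6 µg M3 and 2.4 µg vector per 10 cm dish. Since labs report differing outcomes, verify this against single additions, no additions and matched controls without Gαq. Then pick the screening dose of carbachol from your own curve.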